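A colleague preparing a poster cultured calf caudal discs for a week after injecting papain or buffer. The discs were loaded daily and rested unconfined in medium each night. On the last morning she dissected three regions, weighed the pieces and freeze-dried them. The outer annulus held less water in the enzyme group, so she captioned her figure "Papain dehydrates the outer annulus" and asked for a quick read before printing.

The caption claims a loss of water, but the experiment has no starting value. Stripped of muscle and ligament and kept in medium, control outer annulus can become wetter than fresh tissue. Papain discs that stayed near their native level would then produce this same figure.

For now, she should write "Outer annulus water was lower with papain than with buffer." To learn which group changed, she should repeat the run with each calf's discs randomized among papain, buffer and a day 0 group sampled at dissection. Washing must be identical, since it can add water. She should calculate 100 × (wet − dry)/wet by region and estimate all three pairwise differences, allowing for calf and using multiplicity-adjusted intervals.

Papain values below day 0 would support her caption, although any gain in the controls should also be reported. Raised controls, with the papain-minus-fresh interval inside a preset margin, would mean that treated tissue lacked the swelling. That would not demonstrate protection.

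Findings vary between laboratories, so a small comparison of fresh and buffer-injected discs should come first.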